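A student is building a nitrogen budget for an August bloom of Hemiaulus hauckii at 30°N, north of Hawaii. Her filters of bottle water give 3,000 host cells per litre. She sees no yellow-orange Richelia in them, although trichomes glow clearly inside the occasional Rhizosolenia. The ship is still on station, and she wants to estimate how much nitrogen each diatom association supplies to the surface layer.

**Can she assign H. hauckii a contribution of zero?**

She cannot. In these blooms its Richelia can fluoresce red, like the chloroplasts, and be hidden by optical interference from the filter even when nearly every host carries it. Symbionts in Rhizosolenia stay orange, so they do not validate her zero.

**How should she find the symbiont abundance?**

She should tow a net gently and mount living chains in seawater on glass. After counting cells from many chains, she presses the coverslip to crush them slightly and disperse their contents. Under epifluorescence that passes red, any trichome with a terminal heterocyst marks a positive host, whatever its colour. Negatives require dispersed contents, and unreadable cells are tallied separately. Heterocysts per litre equals 3,000 × the fraction of scored hosts that are positive × mean heterocysts per positive host, assuming the tow represents her bottle depth.

**Does that complete the budget?**

It does not, because presence establishes no fixation rate. She must measure that separately, but she now knows which associations to include.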